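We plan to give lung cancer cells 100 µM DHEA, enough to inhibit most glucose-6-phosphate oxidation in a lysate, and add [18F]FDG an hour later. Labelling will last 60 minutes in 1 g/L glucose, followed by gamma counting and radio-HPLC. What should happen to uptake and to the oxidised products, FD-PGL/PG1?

You are forecasting an analogue's fate in cells from the parent molecule's behaviour in a tube. Inhibitors can treat two substrates differently, and cellular product levels also reflect supply and removal, so even the direction can change.

For FDG, provisionally expect a rise. Uptake can double or triple, and the FD-PGL/PG1 fraction can grow, though the mechanism is unproven. It would be easy to mistake this for failed inhibition of glucose-6-phosphate dehydrogenase (G6PD), or for faster native glucose flux.

Not every laboratory finds the same, so check your line. Measure DHEA's effect in lysates on FDG-6-phosphate as well as glucose-6-phosphate, since one doesn't predict the other. G6PDi-1 is a useful comparison, but it can produce the same rise. To identify the enzyme, knock down G6PD and hexose-6-phosphate dehydrogenase separately, blotting at about 72 hours. If your cells follow this pattern, only G6PD knockdown should substantially lower the peak.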